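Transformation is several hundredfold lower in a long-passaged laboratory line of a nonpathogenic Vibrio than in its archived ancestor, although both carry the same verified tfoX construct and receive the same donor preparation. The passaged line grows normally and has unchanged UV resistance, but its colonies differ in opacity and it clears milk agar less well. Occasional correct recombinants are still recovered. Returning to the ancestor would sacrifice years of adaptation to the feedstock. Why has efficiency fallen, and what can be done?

The likeliest cause is a quorum sensing mutation acquired during passage, most often loss of the master regulator HapR (LuxR). It controls both colony opacity and secreted protease, and in many strains it supports competence by activating qstR and repressing the nuclease gene dns. Without it, TfoX cannot fully induce uptake in those strains and donor DNA is degraded. Normal UV resistance and occasional correct recombinants argue against a RecA defect.

Sequence hapR with its promoter, and luxO, in both lines, since overactive LuxO gives the same phenotype. Meanwhile, conjugate in ancestral hapR on a plasmid. Recovery of milk clearing and transformation together would support the diagnosis. Use an inducible promoter without the native leader, so that the copy escapes repression through LuxO. If both genes are intact and complementation fails, compare whole genomes.

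There is no need to abandon the adapted line. Freeze it, then supply hapR only during editing and cure the plasmid afterwards, because losing quorum sensing may be part of the adaptation. Permanent repair by allelic exchange, or deleting luxO if it is overactive and hapR is intact, is reasonable if feedstock performance holds up afterwards.

Alternatively, place qstR behind tfoX in the same inducible operon, which can switch on the uptake genes without quorum sensing, and compare with tfoX alone. Rescue may be partial because Dns can remain high, so delete dns if yields are still too low. Failing that, make the edits with conjugated suicide vectors.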